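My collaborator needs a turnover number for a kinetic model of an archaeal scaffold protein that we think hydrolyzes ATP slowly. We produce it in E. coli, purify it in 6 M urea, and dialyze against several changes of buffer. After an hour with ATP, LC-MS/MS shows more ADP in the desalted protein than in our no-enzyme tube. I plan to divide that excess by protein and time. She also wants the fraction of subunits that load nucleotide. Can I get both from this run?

Neither number is safe yet, chiefly because you have not measured protein that never saw your ATP. Host ATP and ADP can persist through urea and dialysis. Your no-enzyme tube misses them, and dividing inherited ADP by an hour would give even an inactive protein a rate. Evidence on this is scant and points to traces, but a slow enzyme makes little product, so check your batch. Desalting also discards released ADP, which belongs in the rate.

1. Extract some stock protein directly to learn its starting ATP and ADP content.
2. From that batch, prepare replicate reactions with and without ATP. Run ATP alone and buffer alone in parallel.
3. Withdraw unseparated aliquots from all four at time zero and at intervals. Quench them in 80% methanol containing labeled internal standards, since EDTA may not stop an unusual ATPase.
4. Desalt the remainders identically, measure recovered protein, and extract in the same way.
5. Calibrate in a matrix confirmed to contain no nucleotide. A curve made in your protein's extract must be treated as standard addition. Run solvent before the ATP-free samples, and resolve ATP from ADP so that source fragmentation is not counted as product.
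6. Fit the initial slopes of ADP concentration against time in the unseparated aliquots. Turnover = (complete slope − ATP-only slope − protein-only slope)/monomer concentration. ADP present from the outset now falls in the intercept.
7. For loading, calculate total = (complete − ATP only)/monomer and baseline = (protein only − buffer)/monomer, using moles and each desalted sample's own recovery. Send her both, plus their difference and its uncertainty, for each nucleotide.
8. Confirm the activity with phosphate release, a mock purification, and active-site mutants, each with its own baseline. Mutants can retain activity, so they cannot serve as blanks.

Tell her that the occupancies are lower bounds and that fast dissociation would call for an equilibrium assay. If the baseline is large, use ATP with a label distinct from your standards to detect loading by replacement.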